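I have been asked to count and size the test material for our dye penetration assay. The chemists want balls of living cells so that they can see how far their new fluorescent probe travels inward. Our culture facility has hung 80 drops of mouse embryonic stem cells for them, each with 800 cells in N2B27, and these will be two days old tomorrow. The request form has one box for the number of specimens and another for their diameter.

Mouse ES cells hanging in N2B27 at this density generally gather into several unequal bodies per drop. I therefore cannot write 80 and a diameter calculated from 800 cells. I could expect single bodies from drops with serum and LIF, or from N2B27 in round-bottomed wells, but we have neither.

Support for this is limited and descriptive, so tomorrow I will photograph ten drops before anyone harvests them and find the average count, k. The supply should be 80 × k × the fraction recovered. On average, each specimen will have started from at most 800/k cells. Equal spheres would have k^(-1/3) times the diameter of a lone aggregate, or 63% if k were four, though ours will vary around any such figure.

That matters because a probe could reach the centre of a small specimen simply by having less distance to travel. I will attach the complete size distribution and ask the chemists to record each specimen's diameter. If they require one size, I will order a fresh batch in non-adherent, round-bottomed wells.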